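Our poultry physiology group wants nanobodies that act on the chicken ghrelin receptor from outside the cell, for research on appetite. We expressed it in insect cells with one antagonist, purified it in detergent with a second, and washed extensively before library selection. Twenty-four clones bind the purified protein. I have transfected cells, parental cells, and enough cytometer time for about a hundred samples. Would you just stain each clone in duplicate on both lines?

I would spend the duplicates on a second condition. Stain each clone on both lines with vehicle and with your purification antagonist, which makes 96 samples. Some nanobodies contact drug and receptor at once, and they can emerge even from selections on well-washed protein. Repeating a drug-free stain would simply miss them twice. Use the identical compound, because a near relative may not support binding.

Chill cells at 4°C with 10 µM antagonist for half an hour, mix 1:1 with 500 nM nanobody, and wait an hour. Every subsequent buffer, including the one at the cytometer, needs 5 µM antagonist. Raise both concentrations if 5 µM is below roughly 100 times its Kd at the chicken receptor. Gate using a separate surface tag, and provisionally accept signals fivefold above matching parental samples.

Before dropping anything, book another session for the expression antagonist, an agonist, and two further antagonists, followed by permeabilized staining of persistent negatives. How many you will recover is uncertain, since the evidence is narrow, and without enrichment for extracellular binding many may truly bind inside. Test any drug-dependent clone's function with its partner present.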